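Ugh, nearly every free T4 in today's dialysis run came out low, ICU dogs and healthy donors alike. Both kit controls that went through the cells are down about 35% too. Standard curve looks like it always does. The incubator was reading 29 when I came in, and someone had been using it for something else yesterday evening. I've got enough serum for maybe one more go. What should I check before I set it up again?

The incubator is almost certainly your problem. Dialysis needs 37 °C, and at 29 T4 binds its proteins more tightly and equilibrates more slowly, so everything that went through the cells reads low. The standards skip dialysis, which explains the normal curve.

Check whether the setpoint was changed. If it still says 37, suspect the door, a timer or a heater fault. Put an independent probe in a tube of water on the shelf you use and confirm that it holds 37, ideally with an overnight log. If it won't, borrow another incubator.

Before committing the serum, dialyse just the two controls and some spare donor serum, if you have any, for the full kit time. If they're back in range, go ahead. If they're still low at a verified 37, try fresh dialysis buffer, checking its pH and the volumes loaded, then a different lot of cells. Should that fail, send the serum to a reference lab that uses dialysis.

Meanwhile, keep the samples frozen and thaw them only once, since warm storage releases fatty acids that raise free T4. Don't scale up today's values, because the error won't be equal across sera, particularly in the ICU dogs. For the repeat, seal the cells well, leave the logger in and tape a note over the incubator controls.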